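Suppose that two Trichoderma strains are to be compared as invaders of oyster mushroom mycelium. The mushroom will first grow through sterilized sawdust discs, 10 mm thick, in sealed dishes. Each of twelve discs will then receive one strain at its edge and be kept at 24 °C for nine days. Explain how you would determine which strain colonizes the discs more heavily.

Model answer: Stray moulds are the usual fear with sawdust, but sterilization and sealed dishes address them. More important is that the invader has an interior to occupy. In an opaque body, the exposed face reports neither the depth nor the density of occupation, so it can understate the contents by different amounts in different samples.

On agar, Trichoderma can spread underneath a host colony or thicken without covering more of it. Something similar should be suspected in sawdust, where scoring green patches could clear a strain that thrives inside. Comparing surface scores with DNA totals, and sectioning spare discs if they disagree, should reveal whether this happens.

The sample must be the whole colony, which here means the entire disc. Photograph, weigh, freeze and grind each one, then extract DNA from a weighed portion. Run absolute qPCR with Trichoderma-specific primers for a target of equal copy number in both strains. Confirm that mushroom-only discs give no signal, and test diluted extracts, because wood compounds can inhibit PCR. Read copies from a tenfold standard curve, scale them to the full disc, and compare log10 totals between strains.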